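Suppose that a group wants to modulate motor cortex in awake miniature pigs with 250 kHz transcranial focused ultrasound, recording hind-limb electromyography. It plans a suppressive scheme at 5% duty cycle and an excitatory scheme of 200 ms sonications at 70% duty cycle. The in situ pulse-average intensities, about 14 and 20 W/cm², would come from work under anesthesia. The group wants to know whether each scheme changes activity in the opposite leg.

**1. What could go wrong with these intensities?**

They disturb most awake ewes under either scheme, producing head shaking or sudden movement that contaminates muscle recordings. Whether pigs behave alike is unproven, but tolerance cannot be inferred from an anesthetized animal.

**2. Would a sudden kick demonstrate motor excitation?**

It would not. In sheep, excitation typically evokes an electrical muscle response in under a tenth of trials, without visible hind-limb movement. A kick should be treated as possible disturbance.

**3. How should the group choose its doses?**

It should begin with the procedure that works in sheep and check the outcome in every pig. Each scheme gets its own test, consisting of about ten seconds of suppressive pulsing or five 200 ms excitatory sonications. The intensity comes down after any reaction, and testing continues until the pig is undisturbed. Ewes usually finish near 5 W/cm² in situ, where suppression can still be detected. The group should take that as a first guess, use a pig-specific skull correction, and record at each pig's tolerated doses.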